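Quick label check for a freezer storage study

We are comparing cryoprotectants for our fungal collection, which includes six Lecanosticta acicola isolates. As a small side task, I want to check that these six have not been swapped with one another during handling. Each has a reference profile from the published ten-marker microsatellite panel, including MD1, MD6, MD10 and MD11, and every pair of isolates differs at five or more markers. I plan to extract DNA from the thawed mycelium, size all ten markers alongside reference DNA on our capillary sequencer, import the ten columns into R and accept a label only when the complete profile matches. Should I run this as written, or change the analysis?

Start by following a thawed sample and its reference back to the same original culture. Since then, the sample has been grown, exposed to cryoprotectant, frozen and extracted separately. None of these steps is likely to change microsatellite lengths. An occasional repeat mutation is possible during growth, but your isolates differ at five or more markers, so one mutation could not turn one isolate's profile into another's.

Next, consider the measurement. Fragment sizes can shift slightly between capillary runs, which matters when new readings are compared only with old numbers. You are running reference DNA alongside the samples, so that shift will be visible. Poor DNA from thawed mycelium could make a marker fail, but your rule requires a complete profile, so a failure would hold up a correct label without approving a wrong one. Because this fungus is haploid, you expect one allele per marker, and a substantial mixture of isolates would show extra alleles at several.

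Could the samples and references share a mistake? Marker names such as MD1, MD6 and MD10 import into R as ordinary column names, and the sizes are ordinary numbers. Alphabetical sorting would put MD10 before MD6, but the same reordering in both tables changes nothing, while misaligned columns would produce conspicuous mismatches. A label that was already wrong when the reference profiles were made would go unnoticed. However, you are asking about swaps during later handling, and those profiles are the right baseline for that. You also need only distinguish these six known isolates, which the panel does with plenty of room to spare.

Run the check as written, accepting each label only when all ten markers match. With at least five differences between every pair, you can be very confident that it will reveal a swap among these six isolates.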